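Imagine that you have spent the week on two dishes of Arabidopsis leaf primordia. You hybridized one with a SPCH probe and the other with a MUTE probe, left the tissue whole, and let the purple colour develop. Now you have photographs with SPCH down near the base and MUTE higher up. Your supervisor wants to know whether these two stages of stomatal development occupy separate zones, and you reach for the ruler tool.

Put the ruler down for a moment. What would one SPCH cell near the tip look like in that photograph? It might look like nothing at all. The colour reaction reveals the crowded base but can miss solitary cells, so you could draw two tidy zones where the genes actually intermingle.

To find the edge, change the detection. You should do that even with one gene per dish, because the likely trouble is sensitivity. After the stringency washes, quench endogenous peroxidase and block. Add mouse anti-DIG, then a peroxidase-conjugated anti-mouse antibody, washing after each, and develop with Alexa Fluor 488 tyramide. Give the tissue two days in 1% Calcofluor White in ClearSee, which clears it and outlines the cells.

Now scan each whole leaf on the confocal. You are looking for clusters of dots in epidermal cells, with blank sense controls. Record each cell's position as a fraction of leaf length, and see where the distributions overlap.

Will the answer always change? No, the evidence is narrow, and the methods sometimes agree. Your purple photographs alone cannot tell you whether they will.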